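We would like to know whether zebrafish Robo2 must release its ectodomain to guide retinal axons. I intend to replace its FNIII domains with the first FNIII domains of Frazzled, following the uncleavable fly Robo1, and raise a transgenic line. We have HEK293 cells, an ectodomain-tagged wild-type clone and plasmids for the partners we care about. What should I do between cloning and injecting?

Most people would confirm a full-length band and start injecting, but expression says little about shedding or partner binding. Even within flies this design transfers badly. On Robo3 in culture, it leaves the cleavage pattern as it was and removes detectable binding to RPTP69d, along with the surface increase that RPTP69d normally produces. Your receptor could run into similar trouble.

Tag the chimera to match wild type and express them side by side in HEK293 cells, with and without each partner. Blot lysates and medium, and test co-immunoprecipitation. Biotinylate intact cells and divide pulled-down receptor by input to get the surface fraction.

If ectodomain in the medium falls while binding and surface behavior match wild type, raise the line and recheck cleavage in neural tissue.

If release persists or a partner's binding or effect disappears, locate the cut by mass spectrometry, try small substitutions there in the native receptor and repeat the assays. Different swap boundaries are a second option. Hold the injections until a construct passes.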